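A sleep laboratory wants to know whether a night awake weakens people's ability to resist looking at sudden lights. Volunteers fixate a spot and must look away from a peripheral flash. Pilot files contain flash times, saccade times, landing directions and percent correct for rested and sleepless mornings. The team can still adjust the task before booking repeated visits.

Begin with one saccade. The time available for the cue to influence it is t = saccade onset − cue onset. At very small t, it is a guess. In urgent tasks, the cue attracts gaze near 100 ms. Later the rule takes over, leaving mostly lapses.

Call accuracy at each time a(t), and the share of trials there w(t). Then overall accuracy = Σ a(t)w(t). Sleep loss could alter the dip, the plateau or merely the weights. Slower responding could even conceal stronger capture. We therefore need a(t) itself, which dictates the procedure.

1. Populate the early times. After practice stabilizes, have volunteers fixate for about 1,000 ms, with spot offset meaning go. Flash the cue for 100 ms after an unpredictable 0–350 ms gap. Set a deadline 450 ms after offset, and allow movements before the cue.
2. Pilot until t spans 0–300 ms, especially 70–170 ms. Extend the deadline if accuracy is still rising. Gather several thousand trials per person and condition, retaining guesses.
3. Count first saccades within 45° of the goal as correct and within 45° of the cue as errors. Report the rest separately.
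4. Pool gaps and calculate correct / (correct + errors) in sliding 20–40 ms bins for each person and condition. Fit the maximum of a sigmoid falling from 0.5 and a rising sigmoid.
5. Read recovery time, the primary score, where the rise reaches 0.75. Calculate capture as the mean of max(0, 0.5 − a(t)) over a fixed early window. Calculate lapses as one minus accuracy on each condition's own plateau.
6. Bootstrap trials for confidence intervals, compare volunteers, and try other angular windows.

Evidence across laboratories is mixed, and without urgency, reflex-like human errors often arrive at 160–250 ms. Confirm a chance baseline and a well-sampled dip in your own data. If early trials are scarce, report only the plateau.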